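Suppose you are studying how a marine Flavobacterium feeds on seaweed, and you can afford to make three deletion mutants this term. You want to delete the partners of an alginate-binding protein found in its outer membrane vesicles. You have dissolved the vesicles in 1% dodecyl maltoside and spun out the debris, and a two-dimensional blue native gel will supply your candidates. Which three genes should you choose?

You can only choose partners you can see, and even a clarified vesicle extract may smear them across the gel, perhaps because it is full of lipid. So wash it first. Add about nine volumes of cold native buffer containing 0.5% dodecyl maltoside, concentrate back to one volume on a 100 kDa ultrafilter, and only then add your dye. This has been tried in few strains, so run the same amount of untreated protein for comparison. Look for compact spots directly above or below your binding protein, identify them, and pick your deletions from those.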